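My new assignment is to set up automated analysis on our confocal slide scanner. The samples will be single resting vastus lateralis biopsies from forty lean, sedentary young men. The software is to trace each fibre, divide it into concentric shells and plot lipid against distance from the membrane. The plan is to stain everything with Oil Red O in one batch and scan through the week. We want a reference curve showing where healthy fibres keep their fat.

A curve of lipid against depth is still a comparison of edge and centre, so the dye matters more than the software. Oil Red O puts close to half its signal in the first 5 µm, whereas BODIPY 493/503 puts a little over a quarter there. Scanning thousands of fibres would only make a dye-dependent curve look precise. Membrane lipids might inflate the Oil Red O edge, or central droplets might be lost, or BODIPY might overcount, so I have no sound correction to program. I will switch to BODIPY because it detects more droplets and measures content more repeatably.

My workflow will be as follows.

1. I will cut 5 µm cryosections, fix them in 3.7% formaldehyde for 1 hour and permeabilise in 0.5% Triton X-100 for 5 minutes.
2. After labelling laminin and fibre type, I will apply BODIPY for 20 minutes, protected from light.
3. I will stain only what can be scanned within a day. Droplet counts can decline over a few days in repeatedly imaged sections, so I would rather avoid a week's queue.
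4. I will set excitation to 488 nm and collection to 570–650 nm, for a signal that is mostly triglyceride.
5. The software will sample at least 13 fibres of each type per biopsy and apply uniform thresholds. Each shell gets a value of 100 × stained area / shell area, plus droplet density and size.
6. I will summarise the outer 5 µm against the centre, repeat with 2 µm to check sensitivity to band width, and test the regional difference within participants.
7. I will follow some fibres through serial sections and compare that difference with their coefficient of variation, 100 × SD / mean.

BODIPY is not proven free of bias, so the figure legend will name the dye. I will build the reference curve from BODIPY and drop the week-long Oil Red O batch.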